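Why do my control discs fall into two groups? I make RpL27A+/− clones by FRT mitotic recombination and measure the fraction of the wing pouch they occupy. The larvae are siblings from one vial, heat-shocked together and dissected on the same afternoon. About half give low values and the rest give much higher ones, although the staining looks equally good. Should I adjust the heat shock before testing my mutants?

The low group is probably male. Minute clones cover far less of the pouch in males, whether made by recombination or flip-out. Confirm this by sexing siblings before dissection, then compare each mutant with controls of the same sex and heat-shock batch, since pooled means follow the sex ratio. Unequal induction is unlikely, because the gap survives with autosomal FLP and neutral clones lack it. Measure competitive death separately, as the apoptotic fraction of losers within 8 µm of winners. That shows no detectable sex difference, so low coverage need not mean more killing.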